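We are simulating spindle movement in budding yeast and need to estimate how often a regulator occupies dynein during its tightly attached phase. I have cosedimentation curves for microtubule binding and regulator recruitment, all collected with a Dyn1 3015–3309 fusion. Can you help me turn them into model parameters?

Remeasure before you parameterize. Those boundaries give dynein's weak 89:82 stalk register, so your model would understate attachment and possibly regulator occupancy. Graft Dyn1 3097–3220 directly onto the coiled coil of seryl-tRNA synthetase, without linkers. Expect roughly ninefold tighter microtubule binding, although that ratio is too uncertain to use as a correction. If the regulator contacts the stalk, use a 3019–3309 fusion (85:82), disulfide-linked through K3077C/A3250C and kept free of reductant. Repeat both titrations, plot recruitment against microtubule-bound fusion, and take your parameters from those curves.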